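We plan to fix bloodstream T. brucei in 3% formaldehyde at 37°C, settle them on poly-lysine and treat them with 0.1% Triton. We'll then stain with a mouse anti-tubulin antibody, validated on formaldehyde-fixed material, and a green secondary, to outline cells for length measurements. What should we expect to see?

Fixative damage to the epitope is the usual fear, but your antibody's validation covers that. More interesting is that you're cross-linking a densely coated cell, since obstructed targets can look absent. An antibody can miss the protein α2δ1 in pull-downs, for example, possibly because sugars cover its site.

In these trypanosomes, warm fixation can abolish staining of proteins such as ISG-70, probably by sealing the surface coat over them. Triton doesn't rescue those, so they need chilling, washing and fixing at 0°C. But that failure concerns targets nestled just under the coat. Yours is tubulin, inside the cell, and it stains after either warm or cold fixation once cells are permeabilized.

Expect clearly outlined cell bodies. Fix at 37°C, permeabilize and measure as planned.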